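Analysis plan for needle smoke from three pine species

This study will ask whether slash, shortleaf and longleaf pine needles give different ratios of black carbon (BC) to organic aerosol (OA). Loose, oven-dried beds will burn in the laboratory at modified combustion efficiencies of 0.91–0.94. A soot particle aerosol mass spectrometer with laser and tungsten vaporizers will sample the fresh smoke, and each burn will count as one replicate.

The laser vaporizes soot into carbon clusters, whose ion signals are added to give BC. When duff or damp, compacted litter smolders at an efficiency just below 0.80, clusters from C₅⁺ upward dominate that total and raise BC/OA above thermal-optical values, so only C₁⁺–C₄⁺ should be counted. These dry beds will mainly flame, within the efficiency range where the complete total agrees with thermal-optical analysis. We will therefore sum all clusters as usual, calculate one BC/OA value per burn, and compare the three species on that basis.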